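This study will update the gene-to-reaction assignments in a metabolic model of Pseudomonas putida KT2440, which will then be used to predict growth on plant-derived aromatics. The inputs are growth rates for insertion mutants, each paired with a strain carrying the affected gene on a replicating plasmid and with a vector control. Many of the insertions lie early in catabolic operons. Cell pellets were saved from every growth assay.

Assignments will require checks on the rescued strains, because plasmid recombination may reactivate silenced downstream genes. Its frequency is unknown, and neither vector controls nor unanimous independent transformants exclude it.

Using the pellets, we will compare downstream transcripts across wild-type, mutant, vector and rescued cultures. Junction PCR will test integration, and primers outside the cloned region will test repair. Rescue with downstream genes still silent will be credited to the supplied gene. Rescue with renewed expression will be recorded against the whole operon. Genes transcribed alone or last are exempt.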